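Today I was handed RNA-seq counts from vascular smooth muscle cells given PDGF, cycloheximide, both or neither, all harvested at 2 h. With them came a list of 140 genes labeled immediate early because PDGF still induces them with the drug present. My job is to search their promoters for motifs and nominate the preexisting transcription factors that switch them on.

These counts are the balance of two hours of RNA synthesis and decay. Cycloheximide activates stress kinases and stops feedback repressors being made, so a gene that lost half its induction at 1 h could have recovered by harvest. My search would then mix in promoters served by newly made factors. Filtering out genes that respond to the drug alone won't prevent that.

Before searching, I need to locate each gene's first rise with PDGF at 0.5, 1, 2 and 4 h, then get all four treatments at that time and later. Where induction is significant, I'll compute inhibition from linear normalized counts as 1 − (both − untreated)/(PDGF − untreated). I'll repeat with drug-only replacing untreated in the numerator and flag changed calls.

Only genes staying under 20% from onset enter my motif set. Early inhibition of 20–80% means probable second phase, and over 80% with no drug-only effect means clear second phase. These conventions rest on narrow evidence, so I'll plot our curves and look for recovery. Meanwhile, I'm relabeling the list "cycloheximide-resistant at 2 h, class unresolved."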